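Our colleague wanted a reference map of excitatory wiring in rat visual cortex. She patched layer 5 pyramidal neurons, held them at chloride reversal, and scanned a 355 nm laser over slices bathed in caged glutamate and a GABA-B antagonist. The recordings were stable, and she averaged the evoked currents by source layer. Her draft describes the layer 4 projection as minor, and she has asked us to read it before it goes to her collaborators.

These currents arise when released glutamate makes presynaptic neurons fire. It also fires parvalbumin (PV) interneurons, which respond faster and appear to prevent some neighboring excitatory cells from spiking. Her holding potential removes inhibitory current only in the recorded neuron, and her antagonist leaves fast inhibition untouched. The shortfall differs among layers, so layer 4 cannot yet be called minor, and no single multiplier will fix the map. A GABA-A antagonist would produce epileptiform activity. We recommend remapping with brief PV silencing.

She should inject PV-Cre rats with a Cre-dependent eNpHR3.0 virus 2–4 weeks before slicing. Because expression reaches only 0.5–1 mm, she must verify that it spans the grid. The bath should be room-temperature ACSF containing 2 mM each of calcium and magnesium, 100 µM MNI-glutamate and 50 µM D-AP5. A cesium gluconate internal at about −60 mV is suitable. She can begin with 50 mW pulses of 0.3–0.8 ms, at sites 100 µm apart, in pseudorandom order every 5 seconds.

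The essential addition is full-field 593 nm light, starting 7 ms before each pulse and ending 60 ms afterward, introduced by a yellow-reflecting, UV-passing dichroic. She should raise its intensity until labeled PV cells, recorded cell-attached, no longer spike to uncaging, and then map each neuron with and without it.

EPSCs beginning before 3 ms are direct responses. She should total those beginning at 3–25 ms and deduct spontaneous rate × mean amplitude × 22 ms. The silenced map becomes the reference, accompanied by silenced-to-control ratios for every layer.

As checks, IPSCs recorded near −5 mV should shrink at onsets of 2–10 ms while later ones mostly persist. The EPSC rate should settle within roughly 10 ms, since a lingering rise suggests polysynaptic activity.

The supporting evidence is limited and comes from mice, so those ratios are her test in rats. Incomplete expression, other interneurons and severed axons will still hide some input.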